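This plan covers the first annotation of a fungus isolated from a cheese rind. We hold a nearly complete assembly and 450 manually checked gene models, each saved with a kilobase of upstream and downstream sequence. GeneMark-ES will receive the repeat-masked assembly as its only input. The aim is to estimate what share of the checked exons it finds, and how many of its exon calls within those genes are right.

The usual approach accepts the kilobase flanks untested, which can cost accuracy when a finder is trained on those records, because the best length differs between programs. GeneMark-ES, however, trains itself on the assembly and never reads our export, so we will proceed with a single run.

We will compare predictions with each checked gene from start codon to stop codon, requiring both exon boundaries to agree. Matches divided by checked exons will give sensitivity, and matches divided by predicted exons will give specificity. No comparison of flank lengths is needed.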